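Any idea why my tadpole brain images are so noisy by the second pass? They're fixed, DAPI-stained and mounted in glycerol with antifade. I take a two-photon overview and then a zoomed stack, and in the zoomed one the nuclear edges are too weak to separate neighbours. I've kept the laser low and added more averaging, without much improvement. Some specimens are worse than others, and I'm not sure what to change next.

My best bet is that the zoomed stack is bleaching the DAPI while collecting too few photons. Zooming concentrates the exposure, and averaging adds more. To check, take the zoomed stack first on a fresh region, then repeat it. If the first is good and the second dim, make the overview sparse and unaveraged, take it last if possible, and use about 0.3 µm pixels and 1 µm steps.

If both are equally noisy, your power is probably too low. Two-photon signal rises roughly with power squared, so try 40% more power with half the averaging at about 750 nm. That collects similar photons in half the time. Fixed DAPI's bleaching can rise about as steeply as its signal, so low power with heavy averaging may spare little dye. That is uncertain at your wavelength and in your mountant, so increase further only while a repeat stack fades by less than about 10%.

If the surface is crisp but deeper nuclei are blurred, suspect refractive index mismatch or scattering. Use a glycerol objective or adjust the correction collar, equilibrate specimens in mountant overnight, and remove overlying pigmented skin. Sharp but dim interiors suggest poor staining, so try 1 to 2 µg/ml DAPI overnight with 0.1 to 0.5% Triton. Pigment and penetration could both explain the differences between specimens.

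Should neighbours still merge, clear the brains or cut vibratome sections of 50 to 100 µm.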